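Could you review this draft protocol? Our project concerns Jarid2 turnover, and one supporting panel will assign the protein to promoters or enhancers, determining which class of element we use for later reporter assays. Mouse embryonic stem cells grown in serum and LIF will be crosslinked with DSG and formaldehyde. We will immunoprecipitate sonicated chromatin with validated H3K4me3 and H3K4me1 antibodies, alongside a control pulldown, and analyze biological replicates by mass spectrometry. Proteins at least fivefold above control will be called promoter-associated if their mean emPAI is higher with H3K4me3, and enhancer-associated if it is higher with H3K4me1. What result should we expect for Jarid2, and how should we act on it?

I expect Jarid2 in serum/LIF cells to sit mainly with PRC2 at CpG island promoters, many of them bivalent. These carry H3K4me3, so a promoter call seems natural, but I need to work out which pulldown those fragments will end up in.

DSG and formaldehyde should keep Jarid2 on chromatin, so I'm not worried about losing it in the washes. Compact Polycomb chromatin may shear poorly, with some lost to the pellet and some surviving as fragments several nucleosomes long. The pellet loss affects both pulldowns, but the long fragments matter because H3K4me1 flanks H3K4me3 at promoters and is common across bivalent regions. A perfectly specific H3K4me1 antibody will therefore recover promoter-bound Jarid2, along with any at poised enhancers.

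Meanwhile, the H3K4me3 pulldown will be dominated by heavily marked, active promoters, which carry little Jarid2. Bivalent promoters have weaker H3K4me3 and will contribute a modest share. Jarid2 will also be diluted in the H3K4me1 sample by ordinary enhancers, so I can't predict which sample will contain more.

At the mass spectrometer, all information about genomic position is lost. The emPAI value is a coarse abundance estimate from peptide counts, and it depends on each pulldown's yield and complexity. The fivefold cutoff removes background, but Jarid2 could pass it in both samples, after which even a slight difference assigns the label. Replicates would simply reproduce any bias. I could tolerate that ambiguity in a supporting panel, except that this one chooses the reporters.

So I expect Jarid2 in both pulldowns, with a real risk that the rule calls it enhancer-associated even though it came mostly from promoters. I would report the panel only as association with each histone mark, and choose reporter elements from Jarid2 peak positions in existing serum/LIF ChIP-seq data. Those will most likely point to CpG island promoters, and a higher H3K4me1 emPAI should not redirect the project to enhancers.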